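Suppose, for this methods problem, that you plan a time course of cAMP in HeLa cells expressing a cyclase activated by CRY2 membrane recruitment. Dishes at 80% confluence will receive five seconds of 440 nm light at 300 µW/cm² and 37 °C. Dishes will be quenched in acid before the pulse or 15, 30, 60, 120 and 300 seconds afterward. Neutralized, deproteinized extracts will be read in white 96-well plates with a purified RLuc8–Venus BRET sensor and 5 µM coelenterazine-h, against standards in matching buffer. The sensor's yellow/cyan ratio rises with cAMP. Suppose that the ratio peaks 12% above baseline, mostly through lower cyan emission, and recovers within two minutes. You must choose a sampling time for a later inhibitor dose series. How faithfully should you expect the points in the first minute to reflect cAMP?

What could make an early extract read differently from baseline, apart from cAMP? My first thought is that the sensor's cyan emission falls in the range that activates CRY2. But sensor and living cells never meet here. The cyclase has been acid-quenched and the protein removed before coelenterazine is added, so the readout cannot drive further synthesis.

Could the pulse bleach Venus or damage the substrate? Neither is present during illumination. Could sensor kinetics blur the rise? The quench fixes each time point, so the sensor sees a stable concentration.

Should I worry that the change is mostly lost cyan? Greater energy transfer lowers donor emission, and the yellow gain need not match it. Substrate decay dims both channels together. A blue-absorbing contaminant could lower cyan selectively, and buffer standards would miss it, but constant carryover would also affect the prepulse extract. To mimic this response, it would have to appear after illumination, survive extraction and disappear from cells within two minutes. The dose is only 300 µW/cm² × 5 s = 1.5 mJ/cm², which makes such a photoproduct, or appreciable heating, implausible.

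Does 12% in ratio mean 12% in cAMP? Not necessarily, because binding is nonlinear, but the matched standards provide the conversion and would reveal an approach to saturation.

Is recovery too fast to be real? CRY2 recruitment generally reverses over minutes, but cAMP reflects synthesis minus degradation, and phosphodiesterases can pull it down while some cyclase remains at the membrane. The sampling limits how precisely I can locate the maximum, without making the individual points wrong.

What do I conclude, then? I expect the first-minute points, read against the standards, to reflect cAMP at the moment of quenching faithfully, and I am quite confident of that. I would keep the assay as planned and run the inhibitor series at whichever sampled time gives the highest mean cAMP, probably 15 or 30 seconds, though I am less sure of that timing.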